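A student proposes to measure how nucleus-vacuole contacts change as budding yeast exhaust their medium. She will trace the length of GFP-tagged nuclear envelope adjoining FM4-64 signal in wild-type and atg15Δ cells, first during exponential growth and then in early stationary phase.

**1. What could distort the later measurements?**

Dye outside the vacuole could be traced as contact, because delivery reportedly slows in early stationary phase.

**2. Which chase should she start with?**

She should allow 3 h after washout for older cultures and 0.5 h for growing ones.

**3. Is checking wild type enough?**

No. Early stationary atg15Δ lags in at least one background, with many cells incompletely labelled at 3 h. She should count clean rims in both age-matched strains, tracing the dye where nearly all are clean and a validated independent marker elsewhere.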